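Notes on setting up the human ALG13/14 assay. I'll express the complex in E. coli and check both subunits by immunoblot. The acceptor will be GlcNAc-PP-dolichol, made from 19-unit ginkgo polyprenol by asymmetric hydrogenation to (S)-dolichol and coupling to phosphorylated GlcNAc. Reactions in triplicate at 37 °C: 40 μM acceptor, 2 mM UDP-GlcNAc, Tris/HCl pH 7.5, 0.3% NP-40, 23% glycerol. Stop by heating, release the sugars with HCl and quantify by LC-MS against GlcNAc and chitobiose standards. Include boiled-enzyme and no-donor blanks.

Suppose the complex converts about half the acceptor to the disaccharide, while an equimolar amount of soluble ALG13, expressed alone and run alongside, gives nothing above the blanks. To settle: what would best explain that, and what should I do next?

ALG13 carries the catalytic, UDP-GlcNAc-binding domain, but it corresponds to only half of a MurG-type glycosyltransferase. ALG14 supplies the other half, which associates with the membrane and is expected to help position the lipid acceptor.

Could the ginkgo-derived acceptor be too poor a mimic to reveal activity? It has the saturated (S) α-isoprene unit and a chain length typical of human dolichol, and the complex turns the same preparation into about 20 μM product. The acceptor clearly works, so it doesn't explain the difference. Since the enzymes are matched in amount and share the donor and buffer, what differs is the presence of ALG14.

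The best explanation is that ALG13 needs ALG14 to form an active enzyme, whether for acceptor binding, a productive fold or both. I'll record ALG13 alone as having no detectable activity under these conditions and continue with the co-expressed complex. Half conversion is beyond the initial-rate range, so next I'll run a time course and enzyme titration, then measure kinetics at roughly 10% conversion or less.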